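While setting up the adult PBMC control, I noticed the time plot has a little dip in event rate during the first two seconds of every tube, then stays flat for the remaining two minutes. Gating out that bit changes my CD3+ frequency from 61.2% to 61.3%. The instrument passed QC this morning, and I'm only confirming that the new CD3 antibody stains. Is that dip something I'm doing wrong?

No, you're not doing anything wrong. A brief dip at the start of each tube is normal while the sample flow settles, and the flat trace afterwards shows that acquisition is stable. The shift from 61.2% to 61.3% is negligible, and both are reasonable for adult PBMCs.

You can keep the time gate or leave it off for this check. If you'd like tidier plots in future, let each tube run for five to ten seconds before recording. As long as the CD3+ population separates clearly from the negatives, your antibody works and you can carry on.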